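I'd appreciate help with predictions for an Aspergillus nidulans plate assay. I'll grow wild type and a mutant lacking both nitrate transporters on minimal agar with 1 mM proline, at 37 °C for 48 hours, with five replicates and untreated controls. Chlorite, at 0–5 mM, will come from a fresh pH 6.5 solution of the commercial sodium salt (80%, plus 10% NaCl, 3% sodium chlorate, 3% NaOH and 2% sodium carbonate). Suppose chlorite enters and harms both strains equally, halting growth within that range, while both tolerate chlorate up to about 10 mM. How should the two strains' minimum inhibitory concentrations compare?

The comparison depends on whether anything besides chlorite could inhibit one strain preferentially. Chlorate is the obvious candidate, since it is toxic to Aspergillus and is present in the reagent. The salt contains 3 g of sodium chlorate per 80 g of sodium chlorite, a molar ratio of about 0.032. At 5 mM chlorite, the plates therefore contain about 0.16 mM chlorate, or less if the reagent is weighed without correcting for purity. That is roughly sixty times below the level both strains tolerate. Even complete conversion of the chlorite to chlorate would leave the total near 5 mM.

The other impurities are similarly minor. Sodium chloride contributes about 1 mM, and adjustment to pH 6.5 deals with the hydroxide and carbonate. Loss of the nitrate transporters should not itself restrict growth, because proline supplies nitrogen through separate uptake systems.

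Given equal entry and equal harm, the two strains should have the same minimum inhibitory concentration, at or below 5 mM, within the resolution of the concentration series. Growth relative to each strain's untreated control should decline in parallel. The inhibition can be attributed to the chlorite treatment, and the match would indicate that these transporters are not required for its toxicity.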